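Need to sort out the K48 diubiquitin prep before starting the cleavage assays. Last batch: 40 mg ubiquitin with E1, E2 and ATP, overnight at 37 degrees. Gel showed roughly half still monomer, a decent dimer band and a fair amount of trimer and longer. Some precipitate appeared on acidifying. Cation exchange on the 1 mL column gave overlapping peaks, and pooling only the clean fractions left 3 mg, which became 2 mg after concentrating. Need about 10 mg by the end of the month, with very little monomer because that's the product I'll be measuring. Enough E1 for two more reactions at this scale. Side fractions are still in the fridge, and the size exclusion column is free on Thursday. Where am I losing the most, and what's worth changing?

My biggest recoverable loss is probably the cation exchange. About 20 mg stayed as monomer, but the gel suggests perhaps 10 mg of dimer, of which I pooled only 3. Loading nearly 40 mg on a 1 mL column is too much for good resolution, so the side fractions come first.

I'll run them on a gel, pool those with dimer and dilute about fivefold in 50 mM ammonium acetate, pH 4.5. Then I'll reload at about 5 mg per run, or borrow a larger high-resolution column, using 0 to 0.5 M NaCl over 40 column volumes and small fractions. The monomer is worth saving for reuse.

Next I'll set up one reaction, holding the other in reserve. Pushing wild-type ubiquitin harder mostly makes longer chains, so a 50 µL time course at 1, 2, 4 and 16 hours should show where dimer peaks. If K48R and D77 ubiquitin are available, an equimolar mix stops at dimer and should yield much more, though the product carries those changes. Otherwise, salvage plus one or both reactions should get close to 10 mg.

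The acid precipitate is most likely E1 and E2, as expected, which I can confirm by running some pellet. Concentrating cost a third, so I'll use a 3 kDa cutoff, rinse the membrane and concentrate as few times as possible. Ubiquitin absorbs weakly at 280 nm, so careful blanking matters too.

Thursday's size exclusion is for polishing the salvaged dimer, ideally on Superdex 75 with the load under 2% of column volume, dropping the late edge where monomer runs. Before pooling, I'll run 10 µg beside 50 to 200 ng of monomer standards to check for contamination around 1%. I won't boil those samples, since that can give ubiquitin artefact bands, and every cleavage assay gets a no-enzyme lane.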